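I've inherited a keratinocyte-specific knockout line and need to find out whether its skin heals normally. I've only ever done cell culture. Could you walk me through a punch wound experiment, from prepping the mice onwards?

I'd make two 6 mm full-thickness back wounds per mouse and compare knockouts with littermates by photography and histology. You'll need ethics approval and hands-on training from your vet first, ideally starting on cadavers.

1. Confirm the genotype and epidermal deletion, and check whether the Cre needs tamoxifen. Start with eight to ten mice per genotype per harvest, balanced for sex. Include Cre-only controls if possible.
2. Use mice aged seven to nine weeks, when back follicles are usually resting. Clip a day or two ahead and avoid dark skin patches, since growing follicles speed healing.
3. Weigh each mouse and give buprenorphine, typically 0.05 to 0.1 mg/kg subcutaneously, 30 minutes beforehand. Agree any NSAID or local anaesthetic with your vet, as both can affect repair. Ask to omit bupivacaine at the wound site, since it can slow early closure for days and hide a genotype difference even when both groups get it. This varies between settings, so if it's required, check both genotypes with and without it before calling healing normal.
4. Induce with 3 to 4% isoflurane and maintain at 1.5 to 2%, with eye lubricant and a 37°C pad. Confirm there is no toe pinch response, then disinfect with chlorhexidine and alcohol.
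5. Lay the mouse on its side, pull a midline skin fold onto a firm sterile surface and punch through both layers, giving two matched wounds.
6. Photograph immediately with a ruler at wound level, then on days 1, 3, 5, 7, 10 and 14, keeping distance and posture fixed.
7. Recover mice somewhere warm, continue analgesia for about 48 hours and check daily. Call the vet for pus, hunching or weight loss approaching your approved limit.
8. Harvest one cohort around day 5. Bisect wounds through the centre, fix them flat and measure epithelial tongues and gaps on H&E sections.
9. Trace photos blind, express areas relative to day 0 and average each mouse's wounds, since the mouse is your replicate. Analyse days 0 to 5 separately, as closure day can hide an early delay.

Expect closure in roughly 10 to 14 days. Mice heal largely by contraction, so normal photographs can hide a keratinocyte defect. If histology hints at one, repeat with silicone splints, which make closure depend more on re-epithelialisation.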